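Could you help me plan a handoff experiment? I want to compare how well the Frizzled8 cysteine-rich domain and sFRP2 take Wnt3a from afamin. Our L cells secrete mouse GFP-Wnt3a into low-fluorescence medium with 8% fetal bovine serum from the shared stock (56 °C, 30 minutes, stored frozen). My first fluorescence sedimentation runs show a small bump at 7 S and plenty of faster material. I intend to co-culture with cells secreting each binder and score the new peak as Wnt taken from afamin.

Change your starting medium first. Serum heated at 56 °C forms the Wnt3a–afamin complex poorly, which probably explains your small 7 S peak. Most of your Wnt is in high-molecular-weight assemblies. Both binders can draw Wnt out of these, so a new peak would not prove transfer from afamin.

1. Condition media in parallel with unheated serum, heated serum from that lot, and heated serum plus purified afamin. Include nonexpressing cells for background.
2. Spin at 42,000 rpm and 20 °C without detergent or concentration. Fit c(s) and correct to s20,w.
3. Compare area fractions. Recovery near 7.0 S with both unheated and supplemented serum would confirm the diagnosis.
4. Use either restored condition for your co-cultures, alongside a control without binder. Look near 6.0 S for Frizzled8 complexes and 5.4 S for sFRP2 complexes.
5. Measure losses from the 7 S and faster regions separately, since assemblies carry about half the signal even with intact afamin.

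Report the outcome as redistribution, because co-culture also lets the binders capture newly secreted Wnt.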